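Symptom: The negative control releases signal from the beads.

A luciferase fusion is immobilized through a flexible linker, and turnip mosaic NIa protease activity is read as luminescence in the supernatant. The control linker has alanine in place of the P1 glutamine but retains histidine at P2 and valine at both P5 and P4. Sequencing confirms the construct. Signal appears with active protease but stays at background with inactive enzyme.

Likely cause: Removing glutamine does not guarantee resistance. The added alanine may provide P1′ for cleavage one residue upstream, with the former P5 valine occupying P4.

Action: Read the mutant linker with the cut displaced one or two residues each way, looking for valine at P4 and alanine, serine, glycine or threonine at P1′. Since the upstream register fits here, convert both original P2 and P1 to alanine and scan again. This remedy has had little testing, so confirm that active enzyme no longer produces fragments or extra release.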